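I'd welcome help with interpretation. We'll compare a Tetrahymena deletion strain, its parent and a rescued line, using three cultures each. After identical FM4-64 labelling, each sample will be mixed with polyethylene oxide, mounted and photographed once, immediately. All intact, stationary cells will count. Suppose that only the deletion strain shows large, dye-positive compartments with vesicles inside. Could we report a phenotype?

An unrelated mutation is the first thing a reviewer would suggest, and your rescued line would answer that. A subtler question arises whenever live cells are restrained for viewing, because they can build structures in response to the restraint. Mounted Tetrahymena can develop apparent multivesicular phagosomes that take up FM4-64, possibly from stress and especially in your polymer. In an overlap experiment, they could be mistaken for endosomes, so one normally keeps only cells with few or none.

That artifact, however, builds up with time under the coverslip. Your pictures are taken straight away, so no strain gets a longer wait in which to develop it. Compartments present from the outset in just one strain can't be put down to an ageing slide, and rejecting those cells would discard your finding. Count every intact, stationary cell as planned, and report the proportion with these compartments as a phenotype of the deletion.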